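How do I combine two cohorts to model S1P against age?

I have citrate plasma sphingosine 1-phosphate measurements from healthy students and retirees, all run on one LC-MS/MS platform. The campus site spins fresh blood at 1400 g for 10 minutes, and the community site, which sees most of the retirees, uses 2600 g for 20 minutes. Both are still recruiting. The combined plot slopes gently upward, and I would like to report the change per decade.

Put both sites on one measurement scale before fitting, because processing could produce that slope.

You might assume the community site's stronger spin removes more platelets, lowers S1P and, if anything, hides an age effect. But when a moderate spin already clears most platelets, going harder for 20 minutes can increase S1P slightly. Red cells may release it under compression, though that remains unproven. Your older participants would receive most of this increase. Results differ among labs, and faster spins sometimes lower S1P, so establish what happens at your sites.

Begin by counting platelets in fresh plasma at each location. Matching a recommended speed does not guarantee clearance. Platelet-rich campus samples could read much higher, and only confirmed removal justifies expecting them to read somewhat lower. If many platelets remain, give future separated plasma 15,000 g for 10 minutes before freezing, and treat it as a separate preparation from your existing samples.

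Next, verify that both sites account for citrate's nominal 10% dilution identically, and exclude any serum, since clotting roughly doubles S1P.

Then split fresh draws from donors of various ages between the two existing procedures, using each site's equipment without delay. Compute exp(mean(ln(campus/community))) and its confidence interval. Provided the ratio looks similar across donors, multiply community values by that factor. While waiting, you can try 0.9 as a sensitivity check if counts show clearance, but it is no measured conversion.

If you have apolipoprotein M data, look for a Spearman correlation with S1P of about 0.6 within each site. Elevated S1P with poor correlation points toward platelets or clotting. A normal correlation does not rule out the spin effect.

Finally, regress ln(adjusted S1P) on age in decades and report 100 × (exp(slope) − 1) percent per decade. Refit at both confidence limits of the factor, and compare with the slopes within each site.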